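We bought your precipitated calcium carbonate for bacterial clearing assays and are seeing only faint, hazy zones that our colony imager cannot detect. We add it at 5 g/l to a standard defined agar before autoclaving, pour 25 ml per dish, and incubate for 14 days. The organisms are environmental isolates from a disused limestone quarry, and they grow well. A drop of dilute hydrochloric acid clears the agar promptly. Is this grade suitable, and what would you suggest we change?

Yes, precipitated calcium carbonate is suitable, and your acid test confirms that it dissolves as it should. The likeliest problem is the medium, since many defined agars contain enough phosphate buffer to absorb the acid before it clears the chalk.

We suggest these changes, in order:

1. Reduce phosphate to about 0.5 to 1 mM and omit other buffers.
2. Supply 10 g/l glucose, sterilised separately, with 0.5 g/l ammonium sulfate. Nitrate, amino acids and organic acid salts can support good growth while raising the pH. Pour a sugar-free set too, since glucose can suppress clearing by cave Streptomyces on minimal agar, though your quarry isolates may differ.
3. Give the colonies less to dissolve by using 2 to 3 g/l carbonate in 15 ml plates, or a 5 ml carbonate overlay on clear base. Autoclave the carbonate separately, add it at about 50 °C and swirl between pours, since settled powder leaves a haze. Make any pH adjustment before adding it.
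4. Image with the lid off against a black background, using oblique or dark-field lighting.

For a quick comparison, spot a few isolates and a known acid producer on the old and revised media, plus carbonate-free versions containing bromocresol purple. Yellowing only on the revised recipe points to the medium, but does not guarantee clearing. If only the control clears the revised plates after four weeks, with or without sugar, your isolates are probably weak solubilisers on these media, and dissolved calcium in broth, measured against a sterile control, will be more sensitive.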